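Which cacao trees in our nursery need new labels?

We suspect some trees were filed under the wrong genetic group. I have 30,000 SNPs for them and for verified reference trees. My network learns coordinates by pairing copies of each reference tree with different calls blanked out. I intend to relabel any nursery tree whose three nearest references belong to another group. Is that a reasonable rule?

Your copies differ only by blanks, so every visible call stays exact. That may encourage fingerprinting, and can mean severalfold more wrong assignments, however much you blank.

Retrain with unflagged allele flips before relabeling. Give each copy a fresh rate, uniform on 0 to 0.99. At that rate, make homozygotes heterozygous and send heterozygotes to either homozygote with equal odds. Apply blanking afterward as an extra, with its own rate. The gain in cacao is uncertain, so check your rule on verified trees excluded from training.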